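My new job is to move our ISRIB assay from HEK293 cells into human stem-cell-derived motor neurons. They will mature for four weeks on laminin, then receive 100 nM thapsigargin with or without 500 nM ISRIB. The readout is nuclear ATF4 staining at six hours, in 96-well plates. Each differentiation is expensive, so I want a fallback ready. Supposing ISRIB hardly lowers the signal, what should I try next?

I would be transferring both a treatment and a definition of success to a new cell type. A marker stands in for a whole pathway only while the other outputs follow it, and that agreement may not survive the move. When it breaks, a selective response looks like no response.

Here ATF4 stands in for relief of the stress response, including recovery of protein synthesis. Bright nuclei could make me underestimate the drug and spend a differentiation on higher doses and fresh powder.

In rat cortical neurons at these concentrations, ISRIB can bring back some translation with little loss of ATF4, whereas PERK inhibition lowers ATF4 strongly. That is unexplained, labs don't all agree, and I can only suspect it in human motor neurons.

So my next plate will measure both outputs under vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with the PERK inhibitor GSK2606414 at 2 µM. I'll titrate the stressor if cells allow, and verify the stock in parallel HEK293 wells. At five hours I'll label with 50 µM homopropargylglycine for 30 minutes without methionine, including cycloheximide wells, and detect by click chemistry. If translation rises while ATF4 stays high, I'll adopt translation as our measure of ISRIB activity.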